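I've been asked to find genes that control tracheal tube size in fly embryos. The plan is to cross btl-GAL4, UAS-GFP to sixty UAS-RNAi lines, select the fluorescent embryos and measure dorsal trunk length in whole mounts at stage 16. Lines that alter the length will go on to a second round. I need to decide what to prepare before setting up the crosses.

Does btl's specificity matter here? It would if I were sorting dissociated cells on a btl reporter and calling their RNA tracheal, since the direct reporter yields a mixture of tissues. But I am selecting whole embryos and measuring a tube I can recognize. The driver is active in trachea, and cell-sort purity plays no part in that readout.

So btl-GAL4 suits this first screen. I need a control RNAi cross, a constant temperature, matched stages and blind measurements between fixed landmarks. I'll start collecting virgins and set up the crosses as planned.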